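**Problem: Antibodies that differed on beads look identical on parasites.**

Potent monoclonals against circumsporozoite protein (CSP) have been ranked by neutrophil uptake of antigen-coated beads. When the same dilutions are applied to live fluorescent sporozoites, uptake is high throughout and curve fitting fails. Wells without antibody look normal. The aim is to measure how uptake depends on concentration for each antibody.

Suspect too much antibody first. Beads bearing recombinant CSP may require around 1 µg/mL for a clear signal and show little below 100 ng/mL, while live sporozoites can be readily engulfed at single-digit ng/mL. Dense, repetitive native CSP may capture antibody and cluster Fc receptors better, although that is unproven. Bead-level doses can also kill parasites directly, which muddies the measurement.

1. Move the whole series down, as this matters most. Start near the bead assay's detection floor and cover three to four logs, for example with 125, 25, 5, 1, 0.2 and 0.04 ng/mL. Retain the no-antibody wells.
2. Choose one parasite source, since midgut sporozoites tend to be engulfed more readily than those from salivary glands.
3. Standardize volume and parasite number, because binding can deplete dilute antibody. Available IgG molecules per parasite are roughly 4 × 10⁶ × concentration (ng/mL) × volume (µL) ÷ parasite count. With 10,000 parasites in 50 µL, 0.04 ng/mL supplies only about 800 each.
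4. Opsonize about 10,000 sporozoites per well for 25 minutes at 37°C.
5. Add an equal number of neutrophils, centrifuge them with the parasites, and allow another 25 minutes before measuring uptake.
6. If material permits, confirm coating with an anti-human IgG stain, and assess viability at the highest dose without neutrophils. Include an Fc-silent variant such as N297G, which should give background uptake.
7. Let the first plate guide the second. Dilute further if all doses remain high. If the response is still increasing at the top, add higher doses while monitoring viability. Then concentrate your points around the midpoint.

Treat these doses as a starting estimate. They rest on sparse evidence from transgenic rodent parasites, with no established midpoint or plateau, and weak antibodies or sera may behave differently. Beads remain useful for picking the strongest antibody, though small differences may not carry over.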